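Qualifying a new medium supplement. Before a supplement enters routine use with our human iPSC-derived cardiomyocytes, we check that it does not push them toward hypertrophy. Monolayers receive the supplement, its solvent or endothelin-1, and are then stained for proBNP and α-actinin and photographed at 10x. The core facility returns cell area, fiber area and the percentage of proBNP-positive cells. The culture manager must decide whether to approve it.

1. Withhold approval based on images. Both proBNP staining and morphology can overlook two- to fivefold rises in NPPA or NPPB mRNA. Even endothelin-1 may brighten fibers without enlarging cells, while fiber area drops about a fifth.
2. Measure both transcripts by qPCR after 24 serum-free hours, because sometimes only one responds.
3. Run 10 nM bryostatin-1 beside endothelin-1 to show that moderate effects are detectable.
4. Approve only if both controls respond and both genes' upper confidence limits, across differentiations, fall below a cutoff based on solvent variability. Anything less leaves activity possible.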